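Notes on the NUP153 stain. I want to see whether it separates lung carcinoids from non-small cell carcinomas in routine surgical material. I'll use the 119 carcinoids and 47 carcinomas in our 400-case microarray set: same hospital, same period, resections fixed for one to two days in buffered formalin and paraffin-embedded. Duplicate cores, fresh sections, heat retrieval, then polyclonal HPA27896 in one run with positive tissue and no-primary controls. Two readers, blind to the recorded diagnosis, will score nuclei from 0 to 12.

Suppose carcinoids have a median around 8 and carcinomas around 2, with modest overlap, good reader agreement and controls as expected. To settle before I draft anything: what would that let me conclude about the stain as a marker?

A six-point gap between medians covers half the scale, so an artefact would need to be large and closely tied to diagnosis to explain it.

Fixation is the first candidate, since epitope masking could make carcinomas look pale. Formalin penetrates roughly a few millimetres in the first several hours, and cross-linking takes about a day, so one to two days is an ordinary window for sliced resections. Bulky carcinomas could fix more slowly at their centres, but both groups share the hospital, period, processing and retrieval. A twofold spread in fixation time might plausibly move individual scores by a point or two, as a rough estimate, but is unlikely to move a whole group by six. Fresh sections and a single run also remove slide ageing and batch differences. Moreover, the intended use is on routine paraffin material, so a consistent tumour-specific difference in epitope accessibility would still be useful discrimination.

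Sampling is the second candidate. Two cores of roughly a millimetre cover a tiny part of a tumour, but typically contain hundreds to thousands of cells. Patchy staining would mainly add scatter and overlap. It would not readily create this separation across 119 and 47 cases. Medians of 8 and 2 also leave both groups within the scale's working range.

The result would support the conclusion that nuclear staining with HPA27896 is substantially stronger in carcinoids than in non-small cell carcinomas and separates them well, though imperfectly, in routinely processed resections at this hospital. The draft can present it as a promising discriminating marker, reporting the ROC curve and sensitivity and specificity at a stated cutoff, with that cutoff awaiting independent validation. The claim concerns the stain and these two groups, and does not extend to NUP153 abundance, small biopsies or other neuroendocrine tumours.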